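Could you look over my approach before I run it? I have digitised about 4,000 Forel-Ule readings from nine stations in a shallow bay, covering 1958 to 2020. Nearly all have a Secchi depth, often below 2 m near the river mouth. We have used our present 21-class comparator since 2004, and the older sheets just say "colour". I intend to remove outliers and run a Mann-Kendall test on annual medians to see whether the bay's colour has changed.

Hold off on the outliers until you know which classes your predecessors could record. They may have had the Forel set (1-11) without the Ule set (12-21). Completing the scale would mimic browning, and a clean step halfway through can alone give a Kendall tau near 0.5.

1. Look for separate Ule numbering on the sheets, then blank values outside 1-21.
2. For Secchi depths of 2 m or less, tabulate yearly blanks, elevens and classes of 12 or more. That cutoff is only a guide, so tune it on your data since 2004.
3. Multiply each year's turbid sample count by the share of comparable samples reaching 12 since 2004. Where this predicts many and you find almost none, assume a probable cap despite the silent sheets.
4. Run Mann-Kendall only from when high classes occur consistently, dropping all rows from capped periods. If that leaves too little, use Secchi depth.
5. Compare periods at matched transparency, station and season. A simultaneous jump across the bay suggests equipment. Report the trend with and without exclusion.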